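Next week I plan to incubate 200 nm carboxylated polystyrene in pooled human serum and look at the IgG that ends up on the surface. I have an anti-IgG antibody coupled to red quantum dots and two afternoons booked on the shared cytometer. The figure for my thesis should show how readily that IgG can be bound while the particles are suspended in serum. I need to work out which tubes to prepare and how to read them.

The words that matter are "while the particles are suspended in serum". If I wash and stain in PBS, I only learn what the firmly bound corona exposes. For IgG on these particles, antibody–quantum dot labelling in 50% human serum gives about 5–20% of the buffer signal, even with free IgG removed. Serum hinders binding while it is present. Loosely associated proteins probably screen the epitopes, though serum might instead impair the probe. Either way, serum has to be in the tube during labelling.

So this is my order of work.

1. I'll obtain IgG-depleted serum, so that free IgG doesn't swamp the probe.
2. I'll form the corona, wash the particles and split them between PBS and 50% depleted serum.
3. I'll titrate the probe in each for one hour at 37 °C with shaking, alongside probe-only blanks in both media.
4. I'll set scatter thresholds to exclude free probe. Starting at 0.5 mg/mL, I'll raise the particle concentration until side scatter clears background. Each event will sum many particles, so I must settle this beforehand and use one concentration throughout.
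5. I'll read without washing, subtract the blanks and compare plateaus.

I expect a drop, so I'll reserve particles for two controls, restoring their concentration after washing. One portion gets an hour in depleted serum, a wash, and then labelling in PBS. A low reading there would point to lost or lastingly covered epitopes. The other gets labelled in PBS, washed and read in depleted serum. A low reading there would point to optical interference or probe coming off. If both match the PBS sample, I have confirmed hindered binding in my own preparation.

Receptor binding will need its own experiment. This figure will show both plateaus, each described as binding of this probe in that medium, and I'll order the depleted serum today.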